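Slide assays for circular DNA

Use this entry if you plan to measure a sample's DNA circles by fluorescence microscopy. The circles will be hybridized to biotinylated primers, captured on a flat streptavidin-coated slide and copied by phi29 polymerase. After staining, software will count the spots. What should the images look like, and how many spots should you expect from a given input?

Each spot comes from a long strand copied from one circle. In ordinary buffer, that strand can sprawl into a faint shape with several peaks, which software may miss or split.

1. Load roughly 1 fM to 10 pM circles, because spots start merging at the top of that range.
2. Capture from liquid for two hours at 37 °C. Expect to lose about half, and far more if you dry the sample down.
3. Amplify for two hours at 37 °C in 40 µl of phi29 buffer with **15% PEG 4000**, 0.25 mM dNTPs and 8 units of polymerase. This step matters most, since PEG can deliver about one bright, round spot per captured circle.
4. Omit compaction oligonucleotides, which make products smaller but can leave far fewer spots.
5. Image a no-PEG well with identical settings. The benefit is established for one slide product and enzyme supply, and yours may differ.
6. Across a dilution series, compare total spots with input minus unbound circles, measured by digital PCR across the ligation junction. Linearity alone can conceal a constant loss.

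Report absolute numbers only after that calibration.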